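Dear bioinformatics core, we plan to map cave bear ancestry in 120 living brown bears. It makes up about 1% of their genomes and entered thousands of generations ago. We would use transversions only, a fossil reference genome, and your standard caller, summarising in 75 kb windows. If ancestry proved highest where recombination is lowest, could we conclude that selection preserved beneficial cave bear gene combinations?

Fossil DNA damage is the obvious concern, but using only transversions removes the main errors it causes.

Our hesitation is that the signal may be easier to read in one kind of window than another. Where clarity varies, the clearest cases tend to score highest, even with identical biology. In super-resolution imaging, two proteins can appear more closely associated when one becomes plentiful, probably just because its image is less noisy.

Tract length would supply that clarity in your bears. Regions with little recombination keep longer stretches of cave bear DNA, while shorter pieces elsewhere slip past the caller. This could produce your proposed result with no benefit to the animals.

So that conclusion would be premature. With Neanderthal ancestry, also old and rare, callers agree poorly at tens to hundreds of kilobases and well only above several megabases. Certain callers and thresholds give negative fine-scale correlations, probably through this unequal detection. We suspect the same in bears, but their reliable scale must be established. Let us run three callers, each with mean posteriors and thresholded calls, and compare their wavelet coefficients at every scale. A negative correlation confined to fine scales, or to particular settings, should be treated as a likely artefact. We would consider selection only if it persists across methods where the maps agree.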